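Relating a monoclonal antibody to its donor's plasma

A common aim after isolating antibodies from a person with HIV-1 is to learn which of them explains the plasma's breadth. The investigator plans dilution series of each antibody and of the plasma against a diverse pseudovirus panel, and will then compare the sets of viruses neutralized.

The telling detail is that the aim is to explain plasma, for which even partial inhibition is informative. An antibody can act on nearly the same strains as plasma while plateauing below 50% on most. Its IC50 breadth can be under half the plasma's although its breadth at 20% is almost equal. This agreement is established for CAP248-2B in TZM-bl assays and must be tested for each new lineage.

Begin with replicate curves for plasma-sensitive viruses lacking an IC50, beside an irrelevant antibody at matching concentrations. Extend rising curves to higher doses, and flat, elevated curves to lower ones. Curves matching the control indicate resistance.

Where curves rise and settle between 20% and 50%, clearly above the control, score the entire panel at absolute IC20, the concentration that reduces infection by 20%. Report maximum inhibition, IC50 and IC80 alongside it. Calls are unreliable wherever the irrelevant antibody reaches 20%, and weakly neutralizing controls should not become broad.

Finally, compare the calls with plasma, counting ID50s beyond 1:100 as positive, and calculate Spearman's correlation between IC20 and ID50. Keep antibodies showing good overlap and a strong negative correlation, and continue mapping the plasma for additional targets.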